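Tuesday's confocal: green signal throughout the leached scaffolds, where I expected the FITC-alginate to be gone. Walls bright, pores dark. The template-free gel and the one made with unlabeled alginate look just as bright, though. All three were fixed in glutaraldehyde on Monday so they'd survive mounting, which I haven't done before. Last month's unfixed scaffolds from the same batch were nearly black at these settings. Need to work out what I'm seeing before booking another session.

This is almost certainly glutaraldehyde autofluorescence. Both gels without FITC are just as bright, last month's unfixed scaffolds were nearly black, and fixation is the new step. Glutaraldehyde reacts with protein amines to give broad fluorescence, which fits the bright walls. The dark pores suggest the beads are gone, but I can't judge residual alginate in the walls against this background.

For the next session:

- I'll image unfixed scaffolds in PBS in a glass-bottom dish, with a coverslip on top to hold them still, and cut one through the middle, where leaching is slowest.
- I'll bring unfixed template-free and unlabeled controls, plus an unleached FITC-alginate scaffold as the positive, all at Tuesday's settings and pH 7.4, since acid dims FITC.
- If fixation proves necessary, I'll use 4% paraformaldehyde for 20 to 30 minutes and check its background on a blank gel.

Before booking, I can compare fixed and unfixed template-free pieces on a widefield microscope. If only the fixed piece glows, probably in red as well, that settles it.

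If I need to reuse Monday's samples, fresh 1 mg/mL sodium borohydride in PBS, three times for 10 minutes, should reduce the background, though its bubbles may damage the pores. Fresh samples are the better test, and if the leached ones match the unfixed blanks, I'll call the alginate undetectable.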